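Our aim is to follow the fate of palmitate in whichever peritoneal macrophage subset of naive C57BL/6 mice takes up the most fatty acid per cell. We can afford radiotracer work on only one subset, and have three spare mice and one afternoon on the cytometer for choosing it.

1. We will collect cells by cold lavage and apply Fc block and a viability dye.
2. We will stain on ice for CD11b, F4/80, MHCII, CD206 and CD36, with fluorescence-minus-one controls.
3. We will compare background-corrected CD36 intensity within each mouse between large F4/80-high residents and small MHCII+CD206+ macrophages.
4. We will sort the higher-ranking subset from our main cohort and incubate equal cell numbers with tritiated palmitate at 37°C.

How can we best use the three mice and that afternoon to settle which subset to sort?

The subset is supposed to be chosen for how much fatty acid it takes up, but step 3 ranks it by surface CD36. CD36 helps long-chain fatty acids enter cells, yet uptake also depends on other transport routes, membrane area and how quickly acyl-CoA synthetases trap what comes in. These two populations differ in size, origin and metabolism, so I see a real risk that the one with more CD36 takes up less. The tritium experiment would never reveal that mistake, because only the chosen subset goes into it.

The staining itself looks sound. Fc block and the viability dye deal with the main sources of false signal, and background correction handles the stronger autofluorescence of the large residents. Their size is not something I would correct away, since the aim is uptake per cell. Three mice are few, but each supplies both subsets, so a large difference should be apparent. None of this, however, turns receptor abundance into an uptake rate.

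The same cytometer can measure uptake far more directly with a fluorescent palmitate analog such as BODIPY FL C16. The dye changes how the molecule is metabolized, which would matter for following its fate, but should matter much less for ranking entry over a few minutes. Labeling the unsorted lavage also exposes both subsets to the same concentration in the same tube. I am fairly confident this is the better guide, though I cannot predict the winner.

I would spend the afternoon giving each mouse's lavage cells about five to ten minutes at 37°C with roughly 1 µM BODIPY FL C16, carried on fatty-acid-free albumin. Stop with cold albumin washes, then stain on ice for viability and the subset markers, leaving out CD36 and keeping the green channel free. As the one added control, keep a matched aliquot with probe on ice, and subtract each subset's own signal in that tube to remove autofluorescence and surface binding. Sort the subset with the higher corrected median across the three mice, and if they are close or the order varies, take the large residents for their much better yield.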